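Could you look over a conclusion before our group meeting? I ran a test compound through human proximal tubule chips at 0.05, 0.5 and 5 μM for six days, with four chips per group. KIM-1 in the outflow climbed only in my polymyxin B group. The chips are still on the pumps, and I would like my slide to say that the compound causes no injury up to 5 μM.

Your conclusion rests entirely on a protein that cells must express and shed. Some compounds kill without raising it, even tenfold above a damaging dose, while polymyxin B works normally. Nobody knows how often, so test yours.

Stain all groups today with calcein AM, ethidium homodimer-1 and Hoechst 33342. Count at least three random regions per tubule, and compare each group's dead fraction with vehicle, using chips as replicates. Then verify delivery by LC–MS/MS of parent and metabolites in inflow, outflow and lysates. Until both are done, your slide should say "injury undetermined."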